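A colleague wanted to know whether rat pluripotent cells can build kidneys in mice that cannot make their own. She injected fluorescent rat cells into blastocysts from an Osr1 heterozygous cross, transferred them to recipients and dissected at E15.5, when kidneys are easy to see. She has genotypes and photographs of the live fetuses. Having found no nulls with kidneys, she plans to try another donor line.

She should repeat the experiment two days earlier before replacing the line. Rescue appears to require roughly 30–40% rat cells in the tail, and such embryos are not expected to live beyond E14.5. Her collection date could have excluded every success.

She should dissect at E13.5, recording viability, host genotype and kidney number, and measure the labelled fraction of each dissociated tail by flow cytometry. She can then plot kidney number against that fraction for each genotype. Among nulls, the lowest value with kidneys and the highest without them bracket her threshold. On each side, the rescue rate is nulls with kidneys divided by live null chimeras. If no null reaches about 30–40%, missing kidneys settle nothing.

For later development, she can culture kidneys on filters in DMEM with 10% serum for five to seven days and stain for WT1, PAX2 and LTL. Species-specific RT-qPCR on others will establish their origin. Both the threshold and the survival limit rest on little evidence, so she should check them against her own records.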